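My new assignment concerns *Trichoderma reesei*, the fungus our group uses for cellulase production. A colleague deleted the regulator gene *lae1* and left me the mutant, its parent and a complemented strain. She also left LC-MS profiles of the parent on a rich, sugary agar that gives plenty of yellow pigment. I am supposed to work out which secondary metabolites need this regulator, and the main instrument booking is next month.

Her profiles tell me what the parent makes, but they cannot tell me whether it needs the regulator on that agar. In *Aspergillus niger*, rich yeast extract sucrose agar lets LaeA mutants make compounds that they lose on the leaner Czapek yeast autolysate agar (CYA). Our most productive plates might conceal a phenotype in the same way. I cannot assume that this carries over to *Trichoderma*, so I need a pilot.

I will grow parent and mutant side by side on her agar, CYA and a minimal agar, matching inoculum, age, temperature and lighting. I will extract equal numbers of plugs and calculate mutant-to-parent peak ratios within each medium, keeping peaks found only in the mutant. I will also note growth and pH.

For the main run, I will choose the medium where the parent produces well and the strains differ most clearly, even if it gives slightly fewer peaks. The complemented strain should reverse real changes. An unchanged peak will count as dispensability on that medium only, and a compound neither strain makes will stay untested.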